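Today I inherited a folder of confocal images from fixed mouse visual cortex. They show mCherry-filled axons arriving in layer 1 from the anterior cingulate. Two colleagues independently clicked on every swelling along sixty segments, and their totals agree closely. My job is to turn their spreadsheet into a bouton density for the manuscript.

Their agreement doesn't settle this, since both would count synapse-free bulges and overlook synapses on smooth axon. A size cutoff won't rescue me, and other labs' corrections are too inconsistent to borrow unchecked. I'll ask for electron microscopy of some of these segments to learn what share of swellings are synaptic (p) and what share of presynaptic sites we spotted (s). Then I'll multiply swellings per micrometre by p/s. If that is refused, the manuscript gets raw varicosity density and a sensitivity range, with my assumed bounds for both shares written out.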